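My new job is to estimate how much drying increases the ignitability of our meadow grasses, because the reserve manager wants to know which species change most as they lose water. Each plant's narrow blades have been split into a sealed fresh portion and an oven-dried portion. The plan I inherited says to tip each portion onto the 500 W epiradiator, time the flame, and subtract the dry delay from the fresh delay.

That subtraction needs measurable delays. Blades this fine could flame on contact in both conditions, and I would wrongly conclude that water makes no difference.

I must therefore soften the heating. I will support the portions on wire mesh 1 cm above the disc and confirm 370–400 °C there before loading, which should give me a few seconds or so to time. Support for those settings is slim, so I will check that my driest material clearly outlasts placement and my wettest still flames. After any height adjustment, both conditions get the same position.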